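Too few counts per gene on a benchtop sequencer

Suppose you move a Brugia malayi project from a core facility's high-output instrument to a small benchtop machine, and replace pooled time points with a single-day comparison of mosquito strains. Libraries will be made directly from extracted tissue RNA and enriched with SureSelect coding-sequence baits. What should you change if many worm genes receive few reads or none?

Captured total RNA libraries from B. malayi in mosquitoes still contain abundant rRNA, whichever machine reads them. They need roughly two to six times the depth of libraries made after poly(A) selection, so buying extra runs is an expensive fix.

Findings vary among labs, so check your lowest-burden capture. Align shallow reads to host and worm jointly, with multimappers retained and rRNA-overlapping genes excluded from coding counts. If rRNA is displacing coding reads, capture a poly(A)-selected aliquot. Switch if coding yield improves. If both preparations do poorly, examine worm abundance, baits and annotation.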